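# Clean residuals can mislead in GABA-edited spectroscopy

In GABA-edited difference spectra fitted with a basis set lacking a 3.0 ppm macromolecule component, a GABA peak free to broaden can spread over a neighbouring 3.2 ppm feature and leave a locally clean residual. Its estimates of GABA+ (GABA plus co-edited macromolecules) can track grey matter fraction, a proxy for accuracy, worse than those from fits with obvious residual peaks. Choosing the smallest residual can therefore select the poorer model.

The missing component probably contributes to the poorer tracking. The 3.2 ppm feature, of uncertain origin, may contaminate the estimate, or the loosely constrained fit may be unstable. In any fitting problem, a flexible component can absorb unmodelled signal, so a small residual cannot prove correct assignment.

The problem occurs with default jMRUI QUEST at 3 T and 68 ms echo time without macromolecule suppression. Several other fitters leave residual peaks with the same basis, without detectably worse tracking. Different linewidth limits or macromolecule suppression might well change the outcome.

For basis set fits of GABA+ at 3 T, add a Gaussian at 3.0 ppm (full width at half maximum 14 Hz, scaled to two protons) and report its sum with GABA. This cheap refit brings the affected fitter's tracking into line and modestly improves overall agreement between methods. It does not generally improve tracking elsewhere, time-domain fitters may agree less with other methods, and broadening can persist.

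Whatever your software, overlay the fitted components, baseline and residual on each scanner's mean spectrum from 2.8 to 3.4 ppm. If the peak covers 3.2 ppm, refit about 20 spectra with a capped linewidth. If the baseline rises into the peak, try a stiffer one. See whether subjects change rank, or groups or scanners shift unequally.

Grey matter tracking is workable supporting evidence in large samples with varied tissue fractions, though it can miss baseline distortion. Use water-referenced estimates without tissue correction, scale each site and method to the global median, and compute a rank correlation excluding bivariate outliers.

Residuals remain useful. With the model fixed, an unusually large one warns of a bad spectrum or missing signal. When a constrained component for a known signal shrinks the residual without widening GABA or bending the baseline, the model is more complete. A single broad peak covering GABA and macromolecules is also appropriate for GABA+ if it avoids the neighbouring feature.

Include the macromolecule component in basis set fits, then keep a model whose peak avoids 3.2 ppm and whose baseline stays out of the peak. If refitting only rescales estimates, keep within-scanner comparisons. If ranks change or shifts are unequal, refit everything with a model avoiding both faults, and report both results.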